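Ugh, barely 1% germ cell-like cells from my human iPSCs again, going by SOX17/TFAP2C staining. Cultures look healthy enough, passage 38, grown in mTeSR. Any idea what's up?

My best bet is that the cells aren't competent when the BMP signal arrives. Primed iPSCs from mTeSR can look perfect yet respond poorly when aggregated straight into BMP4. Passage 38 alone wouldn't worry me.

If you're inducing aggregates directly, add a pre-induction on fibronectin with 50 ng/mL activin A and 3 µM CHIR99021 in GMEM with 15% KSR. The window is narrow and line dependent, so compare 36, 48 and 60 hours. Then aggregate about 3,000 cells per low-attachment well with 200 ng/mL BMP4, 100 ng/mL SCF, 50 ng/mL EGF, 10 ng/mL human LIF and 10 µM Y-27632, and score on day 4.

If you're using a matrix overlay without cytokines, skip pre-induction and check when it goes on. Waiting until the next day favours epiblast-like or amniotic cysts, and changing density is unlikely to rescue that. Seed 30,000 cells/cm² and add 4% Geltrex in cold medium about 2 hours later, keeping 10 µM Y-27632 until 24 hours after seeding. Renew the overlay daily and score on day 8 too, since a few percent is normal on day 3. If yield stays low, try 10 ng/mL BMP4 in Advanced RPMI with B27 and 2% matrix, at 30,000, 60,000 and 90,000 cells/cm².

Next I'd suspect weak BMP4 or overgrown starting cultures. Use a fresh aliquot, reconstituted as directed with carrier protein, and start from cells at about 70% confluence. After that comes the line itself, since some are simply poor germ cell makers.

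The quickest way to separate these is to run a known good line alongside yours, with old and fresh BMP4. If only yours fails, blame the line or its timing. Your existing images may help too. Plenty of TFAP2C without SOX17 suggests that BMP is working but cells are becoming amnion-like, so try more pre-induction for aggregates, or an earlier overlay. SOX17 without TFAP2C suggests endoderm, so shorten pre-induction or reduce activin. Very little of either points to weak BMP signalling or failed staining. For aggregates, check sections or run EpCAM/integrin α6 flow, because poor antibody penetration can hide positives.

If you're still at 1% after that, thaw an earlier vial, check for karyotype changes and 20q11.21 gain, and try another clone before spending more on cytokines.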